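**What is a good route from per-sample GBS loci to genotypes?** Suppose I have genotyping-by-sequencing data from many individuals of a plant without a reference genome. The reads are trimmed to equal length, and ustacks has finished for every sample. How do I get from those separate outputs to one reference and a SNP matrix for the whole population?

**Best answer:** Merge your samples by running ustacks again, with `-m 1`, on their pooled consensus sequences. The standard choice, cstacks, can lose the majority of shared tags while appearing to run normally. Deeply sequenced tags are especially vulnerable, although the reason is unproven.

1. Extract all consensuses, giving each a unique name that includes its sample.
2. Combine them in a FASTQ file with a fixed, high quality score.
3. Run ustacks with `-m 1`, so that each record counts as a locus. Start at `-M 1` for low-diversity inbreeders or `-M 2 -N 4` for more variable material.
4. Tally distinct samples per cluster and apply a presence cutoff, such as 50%.
5. Search the survivors against each other with blastn and retain one representative per group with at least 98% identity. Skipping this makes heterozygotes resemble two homozygous loci, and can cost about half your SNPs at a permissive cutoff, though fewer at a strict one.
6. Align each sample's trimmed reads using Bowtie 2 and call SNPs using GATK, with roughly eight reads required per genotype. If you joined read pairs end to end, remove SNPs beside the junction, where indels cause artifacts.

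To validate the reference, check that it includes almost every shared tag from a comparable cstacks run. When you subsample reads, shared tags should climb to a plateau with increasing depth. Getting fewer SNPs from a looser presence cutoff points to leftover allelic duplicates. Try nearby mismatch and identity values, and tighten them if excess heterozygosity or conflicting genotypes within tags suggest merged paralogs or homoeologs.

The evidence is narrow and comes from older software, so expect little benefit if cstacks already does well on your installation. Also screen for repeats unless your libraries used methylation-sensitive enzymes, which favour low-copy DNA.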